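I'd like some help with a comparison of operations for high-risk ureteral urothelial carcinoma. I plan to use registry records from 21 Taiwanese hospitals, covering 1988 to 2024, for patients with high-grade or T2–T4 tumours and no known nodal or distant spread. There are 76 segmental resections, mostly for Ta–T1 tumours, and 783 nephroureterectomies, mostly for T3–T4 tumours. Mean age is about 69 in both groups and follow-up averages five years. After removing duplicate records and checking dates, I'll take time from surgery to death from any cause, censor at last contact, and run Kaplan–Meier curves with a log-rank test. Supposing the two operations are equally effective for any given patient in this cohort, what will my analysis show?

Your groups start with very different prognoses, because the segmental resections are mostly Ta–T1 and the nephroureterectomies mostly T3–T4. As rough estimates, five-year overall survival might be 70% for the first mix and 40% for the second, whichever operation is done. That corresponds to a hazard ratio near 0.4.

Could the small segmental group hide this gap? With roughly 25 deaths there and several hundred in the other group, the standard error of the log hazard ratio would be about 0.2, so a ratio below about 0.65 would reach significance. The expected difference is comfortably larger. Poorer kidney function or other illness among segmental patients could pull the other way, but with similar ages it is unlikely to cancel so large a stage effect.

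Your analysis will most likely show significantly better survival after segmental resection even though the operations are equally effective. That advantage would come from confounding by stage. Compare patients within stage, or use a stage-stratified Cox model or overlap weighting that also accounts for grade, size, kidney function, comorbidity and year of surgery. The hazard ratio should then move towards one, with a wide interval and little information about segmental resection for T3–T4 disease.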